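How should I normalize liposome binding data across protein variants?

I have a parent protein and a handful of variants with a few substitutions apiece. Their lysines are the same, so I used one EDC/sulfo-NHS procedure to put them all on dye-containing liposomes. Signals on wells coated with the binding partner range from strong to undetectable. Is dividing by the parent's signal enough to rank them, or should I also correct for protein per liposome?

Neither correction makes that ranking safe. Residues other than lysine probably influence both the amount that couples and the direction it faces. Measuring protein per liposome addresses the amount, but cannot tell you whether the binding surface is exposed. Your undetectable variant might bind perfectly well in solution.

The fix is experimental. Express everything, parent included, with the same Avi-tag on an end away from the binding surface. Use BirA to biotinylate it, remove all unreacted biotin, and check by gel shift that labeling is essentially complete. Split one batch of streptavidin liposomes among the proteins. Start titrating near 1–4 nM protein for 1 µM lipid, and rank at one molar loading at or below the peak, since overloading can cost signal. Give every variant its own blocker-only control. The resulting order reflects avidity.

Nobody knows how common this artifact is, as the evidence is narrow. You can check your own case by BLI with the unconjugated variants. Meanwhile, say only that those particular conjugates failed to bind detectably.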